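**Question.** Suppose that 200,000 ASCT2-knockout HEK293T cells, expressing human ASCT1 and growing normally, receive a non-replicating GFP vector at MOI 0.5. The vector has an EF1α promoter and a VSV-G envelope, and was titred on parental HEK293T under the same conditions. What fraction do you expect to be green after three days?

**Model answer.** A number obtained in one cell type is being applied to another, which can make the second seem more like the first than it is. Replication speeds borrowed from other species, for example, probably underestimate how much half-copied DNA a slow-growing bacterium holds.

Such an error requires the two to differ in something the number depends on. With a BaEV envelope they would: the parental titre would mainly reflect ASCT2, and human ASCT1 alone would give an effective titre a thousandfold or more lower.

This vector, however, carries VSV-G, which enters through the LDL receptor family and uses neither transporter. The knockout removes nothing from its entry route, so the parental titre applies and the ordinary Poisson calculation holds. The transduced fraction is 1 − exp(−0.5), and I expect about 39% of the cells to be green.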